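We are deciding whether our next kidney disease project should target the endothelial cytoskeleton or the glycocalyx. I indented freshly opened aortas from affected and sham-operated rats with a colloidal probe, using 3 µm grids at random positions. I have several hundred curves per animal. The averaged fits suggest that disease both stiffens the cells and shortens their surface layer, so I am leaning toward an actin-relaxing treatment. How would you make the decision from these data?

Both changes could come from a single cause, which is more bare surface. Uncoated cells often resist more strongly at depth, so a brush fit assigns them an inflated modulus and a short layer that isn't there. Separate the sites before choosing a target.

First, restore any curves rejected for lacking a modulus plateau, as they may be the bare ones. Apply F = (16/9)E√R δ^(3/2), with probe radius R and indentation δ, once near contact and once near peak force. The deeper fit supplies contact position Z₀. Convert to separation using h = Z₀ − Z + d + δ, with d the deflection and Z the piezo position, increasing toward the sample. Then estimate length L and grafting density N everywhere from F = 50k_BT R N^(3/2) L exp(−2πh/L), within 0.2 < h/L < 0.9.

Next, model log L and log deep modulus as a mixture of two Gaussians, take the best of many random initializations, and assign curves to their likelier component. The long, soft component is covered and keeps its L, N and deep modulus. The short, stiff component is bare, so throw out its L and N and use its shallow modulus.

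The algorithm will divide anything, so look for spatial patches and covered-site shallow moduli of roughly 0.1–0.5 kPa. On spare tissue, partial hyaluronidase treatment should enlarge the bare class while both centers stay similar. Validation is thin and lacks confirmation by staining, so "bare" only means that no brush is mechanically detectable.

Finally, tabulate each rat's covered fraction, geometric mean covered length, geometric mean modulus per class, and effective coverage (covered fraction multiplied by mean NL at covered sites). If cells are stiffer within a class, the cytoskeleton deserves attention. If coverage drops while the within-class values hold steady, aim at preserving the glycocalyx.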